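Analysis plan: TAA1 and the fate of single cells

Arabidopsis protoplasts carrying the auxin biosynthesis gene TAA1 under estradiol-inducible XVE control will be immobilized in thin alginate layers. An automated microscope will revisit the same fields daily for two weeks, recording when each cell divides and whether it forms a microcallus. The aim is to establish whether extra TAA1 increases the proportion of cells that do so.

The primary contrast will be transgenic versus identically treated wild type at every dose, including zero. Induced versus vehicle would measure only what estradiol adds to background expression. If the construct leaks enough to promote growth, that contrast could show no effect or inhibition, however many cells we track.

1. A pilot recording will establish when divisions start in alginate. We will induce either at embedding or just before that onset, provisionally day 4, because later induction can be more effective.

2. Both genotypes will be isolated in parallel and embedded at equal density with the usual medium hormones.

3. Each genotype will have one untreated chamber, plus chambers receiving vehicle, 0.1, 1 or 5 µM estradiol at each time, all in 0.1% DMSO. These 18 chambers will be run for three independent isolations.

4. The outcome will be day-14 microcalli divided by cells initially tracked. Fields will be averaged within chambers and will not count as replicates.

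5. The model will include genotype, treatment and their interaction, with isolation as a block. We will estimate all nine genotype contrasts and apply Holm's correction. The interaction alone will not decide the question, since it misses any advantage shared across treatments. Within-line contrasts will locate the best dose and time.

6. TAA1 transcript will be measured by RT-qPCR in matching wild-type, uninduced and induced cultures. We will plot outcome against expression, treating uninduced cells as a possible low dose. If they outperform wild type and all induced cultures, leakage may already reach the optimum.

7. Any gain without inducer will be checked in an independent line, since insertion site or cell quality could also explain it.

The doses and times rest on limited evidence and are starting points. If uninduced cells match wild type in both expression and outcome, induced versus vehicle will also be a valid test.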